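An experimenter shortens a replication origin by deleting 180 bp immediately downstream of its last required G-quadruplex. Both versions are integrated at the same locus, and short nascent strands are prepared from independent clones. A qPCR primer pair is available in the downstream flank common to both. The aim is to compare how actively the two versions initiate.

**Would a higher signal prove that the shortened origin is stronger?**

No. Its amplicon is 180 bp nearer the motif. Even long nascent strands form a peak, so position alone could roughly double the signal.

**What should be measured instead?**

Keep the motif-to-midpoint distance equal, for example at 330 bp, by moving the shortened origin's amplicon 180 bp downstream. Calibrate both pairs on genomic DNA.

**Could one simply halve the signal?**

No. The effect's size rests on little evidence. Run both pairs on both constructs and compare their profiles against distance.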